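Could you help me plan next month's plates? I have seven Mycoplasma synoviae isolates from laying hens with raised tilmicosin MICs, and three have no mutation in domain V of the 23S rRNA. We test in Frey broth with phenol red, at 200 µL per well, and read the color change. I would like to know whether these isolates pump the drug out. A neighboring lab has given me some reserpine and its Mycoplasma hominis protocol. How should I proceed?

Most people would borrow the M. hominis dose of 20 µg/mL. However, that much reserpine inhibits M. hyopneumoniae on its own, so tolerance cannot be assumed across mycoplasmas. Slowed cultures acidify late, which can lower the apparent MIC and mimic efflux. In M. hyopneumoniae, 5 µg/mL can spare growth yet cut some macrolide MICs several hundredfold. That evidence is narrow, so establish your own dose.

1. Grow about 10⁶ CFU/mL without antibiotic in 0, 5, 10 and 20 µg/mL reserpine, keeping DMSO equal.
2. Take the highest dose that changes color together with the control. If even 5 µg/mL lags, go lower.
3. Confirm that daily colony counts over 96 hours match the control's, in both susceptible and resistant isolates.
4. Measure tilmicosin MICs with and without that dose, giving each isolate reserpine-only and solvent-only wells.
5. Divide the MIC without reserpine by the MIC with it.

A repeatable ratio of four or more supports efflux, although it identifies no pump. An unchanged MIC leaves the question open, because inhibition may be incomplete.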